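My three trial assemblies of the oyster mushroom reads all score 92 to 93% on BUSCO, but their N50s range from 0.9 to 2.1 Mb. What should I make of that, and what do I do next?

Your assemblies have recovered much the same number of genes and probably differ mainly in how they handle repeats and haplotypes. That's normal: genes are tiny compared with these contigs, so BUSCO barely notices the extra breaks, and a one-point difference means little. I'd provisionally take the 2.1 Mb assembly, which is respectable for a genome of roughly 35 to 40 Mb on 11 chromosomes, and check that its extra joins are real.

First compare total length and duplicated BUSCOs, and run QUAST with the same `--est-ref-size` for all three to get NG50, since N50 can rise just because sequence was dropped. If you sequenced a dikaryon or fruiting body, a size well above 45 Mb or duplication above a few percent suggests retained haplotigs. In that case, run purge_dups and confirm that completeness holds.

Next, align the assemblies to each other and a chromosome-level Pleurotus ostreatus reference in D-GENIES. Wherever they disagree, map the reads back and inspect the join in IGV. Assuming you have long reads, a good join has several spanning it at normal depth, while a stack of clipped reads means you should break it. Trust your reads over the reference, because strains can really differ. Telomeric repeats in the middle of a contig are another useful warning. If you find more than a few bad joins, take the next most contiguous assembly.

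Before discarding the others, compare BUSCO gene IDs, since similar totals can hide different sets. If these are noisy Nanopore assemblies and a runner-up adds genes or sound joins, quickmerge may help. Keep the merge only if completeness and contiguity improve without inflating size or duplication.

Then polish the winner as appropriate for your reads, such as with Medaka followed by Illumina polishing, if available, for Nanopore. HiFi usually needs none. Rerun BUSCO with agaricales_odb10, running the reference with identical settings to see what score is realistic. If yours remains several points lower, look for residual frameshifts in the missing genes before reassembling.

Finally, screen for contaminants with BlobToolKit and separate out the mitochondrial contig. If size and joins look right, move on to repeat masking and annotation. You'd only need Hi-C or longer reads if you want complete chromosomes.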